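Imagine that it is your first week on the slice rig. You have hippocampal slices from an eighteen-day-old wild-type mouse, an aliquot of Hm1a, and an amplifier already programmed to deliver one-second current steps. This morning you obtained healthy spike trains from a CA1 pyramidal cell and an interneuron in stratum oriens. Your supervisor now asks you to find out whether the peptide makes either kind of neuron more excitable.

Drive each neuron through its synapses until firing is a coin toss, and then leave the stimulator alone. You want about five spikes from ten Schaffer collateral shocks, one second apart. Wash in 50 nM Hm1a, count again, and compare the change across cells with vehicle.

Why go to this trouble? At the edge of threshold, a few millivolts convert misses into spikes, whereas your long steps may show no rate change at all. Expect more successes in both cell types. Yes, that includes the pyramidal cells, even with inhibition working.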